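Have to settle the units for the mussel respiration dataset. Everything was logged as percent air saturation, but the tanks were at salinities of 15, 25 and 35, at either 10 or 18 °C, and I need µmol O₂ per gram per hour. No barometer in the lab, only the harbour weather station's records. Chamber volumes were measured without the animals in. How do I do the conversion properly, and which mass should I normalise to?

I'll convert each run using its own oxygen solubility and normalise to shell-free dry mass, since shell adds inert weight and tissue water varies with salinity.

1. Fit the slope in percent per hour and subtract the matching blank.
2. Calculate air-saturated concentration with the Garcia and Gordon equations, or use the respR package. At salinities of 15, 25 and 35, I should get roughly 321, 301 and 282 µmol/L at 10 °C, and 270, 255 and 240 at 18 °C.
3. Multiply by (P - pw)/(1013.25 - pw), where P is pressure at calibration and pw is 12 hPa at 10 °C or 20 at 18 °C. The harbour records are fine, less 0.12 hPa per metre of lab elevation if they give sea-level pressure.
4. Subtract each mussel's volume from the chamber volume, using displacement with the valves closed.
5. Multiply the percent decline per hour, divided by 100, by solubility and net litres, then divide by grams of tissue dried at 60 °C to constant mass.

If the animals are gone, I can estimate volume and dry mass from recorded lengths or wet masses using similar mussels, and flag those as estimates. If sizes differ much between treatments, I'll also include mass as a covariate, because small mussels respire faster per gram.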